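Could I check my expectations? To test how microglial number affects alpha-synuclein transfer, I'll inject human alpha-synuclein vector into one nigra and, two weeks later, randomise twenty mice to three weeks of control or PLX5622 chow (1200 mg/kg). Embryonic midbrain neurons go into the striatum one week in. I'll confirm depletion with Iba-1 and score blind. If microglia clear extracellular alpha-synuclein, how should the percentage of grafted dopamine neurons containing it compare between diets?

Host axons release human alpha-synuclein, and grafted neurons can take up whatever stays in the extracellular space. If microglia compete for that pool, removing them leaves more available. PLX5622 at that dose typically removes roughly 80–90% or more within a week or so, so your grafts should spend their two weeks in a largely depleted striatum. Randomising after the vector injection also gives both groups the same starting expression, on average.

I do wonder about the survivors, since CSF1R inhibition can change their shape and activation state. But to cancel the loss, a tenth or a fifth of the population would have to clear roughly five to ten times as much per cell, while covering far more territory. That is implausible, and if they worked less well, they would only add to the loss of clearance. With depletion confirmed by Iba-1, this doesn't alter the prediction.

You should see a higher percentage of grafted dopamine neurons containing human alpha-synuclein on PLX5622 than on control chow, comparing one percentage per mouse.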